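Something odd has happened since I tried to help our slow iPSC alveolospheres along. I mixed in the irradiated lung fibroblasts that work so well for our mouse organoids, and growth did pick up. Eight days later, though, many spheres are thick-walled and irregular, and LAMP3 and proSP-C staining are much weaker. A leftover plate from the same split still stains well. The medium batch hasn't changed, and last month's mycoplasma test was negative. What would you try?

The fibroblasts are the likeliest cause, so I'd go back to feeder-free culture from your leftover plate and freeze some of it now. Established iAT2s don't need feeders, and lung fibroblasts can boost their growth while lowering SFTPC and pushing some into a KRT17+ transitional state within a week. Irradiated cells still secrete signals such as TGF-β. The healthy sister plate argues against the medium or the line.

1. Fibroblast lines may differ, so confirm by staining both cultures for NKX2-1, proSP-C, KRT17, KRT5 and CDX2. Retained or reduced NKX2-1 with increased KRT17 and little KRT5 suggests a transitional state, my first guess. Strong KRT5 suggests airway conversion, while NKX2-1 loss with CDX2 suggests that the feeders favored non-lung cells.

2. To rescue the co-culture, sort EPCAM+ cells, ideally also CPM+ or reporter positive, and replate without feeders in CK+DCI. Recovery over one or two passages is plausible for transitional cells, but I'd discard cultures that have lost lung identity.

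3. Tackle the slow growth by seeding about 400 cells per µL of Matrigel, with 10 µM Y-27632 for three days, fresh CHIR and KGF, and passaging every 10 to 14 days. If they stay slow, thaw an earlier passage and check the karyotype.

4. If you need feeders, compare fewer fibroblasts, with and without 10 µM SB431542, against a feeder-free control, checking proSP-C and KRT17 after a week.

Test the feeder stock for mycoplasma too, unless last month's test included it.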